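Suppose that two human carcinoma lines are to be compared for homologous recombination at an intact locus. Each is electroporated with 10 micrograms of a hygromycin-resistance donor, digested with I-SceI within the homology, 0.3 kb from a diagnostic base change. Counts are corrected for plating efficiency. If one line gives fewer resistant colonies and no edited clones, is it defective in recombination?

The assay supplies its substrate in a vulnerable form and scores only the final product. Any such assay measures survival of the substrate together with the process of interest. Here, open DNA must pass through the cytoplasm before recombining. A line that destroyed it faster would score low, and might be labelled repair-deficient despite having normal machinery.

There is reason to take this seriously. In one electroporated fibrosarcoma line, a circle cleaved after entry gives 2.5 to 3 times as many colonies as pre-cut donor, and supports targeting where pre-cut donor fails. Degradation is a plausible but unconfirmed cause, and carcinoma cells may behave differently. Edits close to the break are also often lost, which would conceal real recombinants.

The defect is therefore not established. Move the cut to about 1 kb from the diagnostic base. In both lines, compare pre-cut donor, circular donor plus nuclear-localized I-SceI plasmid, and uncut donor without nuclease, all at equal total DNA. Confirm candidates across both junctions. If early cutting is responsible, cleavage inside the cell should narrow the gap between the lines.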